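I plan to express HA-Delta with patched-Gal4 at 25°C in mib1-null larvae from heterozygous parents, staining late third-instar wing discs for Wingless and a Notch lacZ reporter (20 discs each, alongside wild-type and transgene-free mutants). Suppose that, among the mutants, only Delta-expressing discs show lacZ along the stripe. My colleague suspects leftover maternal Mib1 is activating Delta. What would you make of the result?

If I wrongly called this Mib1-independent signalling, where would the error have hidden? The transgene-free mutants show that any leftover Mib1 cannot support normal signalling, but they don't strictly exclude a trace that becomes effective when Delta is abundant. So my colleague's idea deserves some arithmetic.

The wing disc grows from a few dozen embryonic cells to tens of thousands. Even allowing for undersized mutant discs, that is roughly a hundredfold to a thousandfold dilution. Late third instar also comes about five days after laying. With an illustrative protein half-life of a day, I would lose another thirtyfold, and maternal RNA should be long gone. To explain the stripe, Mib1 would have to be exceptionally stable and effective at a tiny fraction of its normal level. Could beta-galactosidase preserve an earlier signal? It is stable, but growth dilutes it too, so an embryonic pulse is a poor explanation for a late stripe. Loss of the Wingless margin in transgene-free mutants would confirm that useful Mib1 activity has run out.

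I would also consider Neuralized, the other ligase that activates Delta. In the wing disc it is largely restricted to sensory precursors, so it could explain scattered spots but hardly a continuous line following the patched domain.

I would therefore read the result as overexpressed Delta activating Notch without Mib1, and regard maternal carryover as very unlikely. I wouldn't make germline clones a condition for that conclusion. I expect the signal to be weaker than with Mib1 present, and Wingless may stay off because it needs stronger Notch activation than a sensitive reporter does. The result doesn't show that endogenous amounts of Delta would suffice, or that ubiquitination in general is dispensable.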